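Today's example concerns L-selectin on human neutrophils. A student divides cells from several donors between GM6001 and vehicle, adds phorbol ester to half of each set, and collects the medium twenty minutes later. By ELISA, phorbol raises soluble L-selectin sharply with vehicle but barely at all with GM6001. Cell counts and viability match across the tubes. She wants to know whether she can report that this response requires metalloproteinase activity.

Before we answer, recall when a drug like this can fool us. If unstimulated cells release a receptor over several days, GM6001 or BB-94 may leave most of that release intact even though it depends on ADAM17. In that setting, a failed inhibitor excludes nothing. We would let stable knockdown decide, with a comparison of TIMP-3 against TIMP-1 and TIMP-2 for support.

Now look at her protocol. She applied a stimulus and collected after twenty minutes. That is acute shedding, for which these inhibitors remain useful, and the drug blocked the very release she is asking about. There is no negative result to explain away.

So she should analyze the experiment in the ordinary way. For each donor, subtract the matching unstimulated value from each stimulated value. Divide the increase with GM6001 by the increase with vehicle, and subtract that ratio from one. She can report the mean inhibition with its confidence interval and conclude that the response is metalloproteinase dependent. A broad inhibitor cannot tell her which family member is responsible, but her claim does not require that.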